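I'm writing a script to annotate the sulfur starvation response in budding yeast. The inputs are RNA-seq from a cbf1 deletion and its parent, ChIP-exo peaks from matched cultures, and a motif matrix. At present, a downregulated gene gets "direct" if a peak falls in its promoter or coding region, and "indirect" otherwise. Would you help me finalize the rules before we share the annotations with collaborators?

Your "otherwise" branch needs the biggest change, because it turns every detection failure into a biological conclusion. ChIP misses around a third of occupied sites for another yeast factor, Hap2/3/5, frequently beside transcription starts. That figure may not apply to Cbf1, so have the script report recovery of independently established targets.

Load a second good ChIP dataset if available, then scan every promoter regardless of peaks, continuing 100 bp beyond the start. Ignore diffuse coding-region signal, which often accompanies heavy transcription. Apply these rules:

1. Return "likely direct" when either dataset has a promoter peak over a motif.
2. Return "candidate direct, binding unconfirmed" for a motif without a peak, even when both datasets are blank. Sort proximal motifs and sulfur pathway genes to the top, since some matches will be accidental.
3. Return "likely indirect" only when both features are absent.
4. Flag promoter peaks without motifs for review.

Tell your collaborators that candidates keep their status until tested by something independent of crosslinking and antibodies, such as motif mutation or UV damage footprinting against naked DNA and the deletion strain.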